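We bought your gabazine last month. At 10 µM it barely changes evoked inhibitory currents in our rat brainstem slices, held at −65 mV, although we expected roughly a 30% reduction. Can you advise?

The likeliest explanation is that the current you are evoking is mostly glycinergic, since 10 µM gabazine should block synaptic GABA-A receptors almost completely. In many rat brainstem nuclei the GABA share falls steeply over the first two postnatal weeks, and it also varies with electrode position. A problem with the solution or the compound is possible too, and two checks should separate these.

First, block glutamate receptors with 10 µM NBQX and 50 µM D-AP5, then apply 0.5 µM strychnine. If nothing remains, there was little GABA current to block under those conditions, so compare your animals' age and stimulation site with those behind the 30% estimate. If a current remains, add gabazine for ten minutes. Measure charge as well as peak, because a slow GABA component can contribute little to the peak.

Your holding potential could also hide that component. With a low-chloride internal, −65 mV is close to chloride reversal, so IPSCs will be small and any unblocked excitation can dominate. Run the test near 0 mV with a caesium-based, low-chloride internal, or stay at −65 mV with CsCl and QX-314. Even with moderate internal chloride, the GABA current may reverse near −65 mV while the glycine current remains visible. This varies between preparations, so check by evoking responses from −95 to +5 mV before and after strychnine. If the two components reverse apart, compare the slopes of their current-voltage curves in each cell to estimate the GABA share.

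Second, try the same gabazine solution on a known GABA-A response, such as spontaneous IPSCs in cortex or hippocampus. These should disappear within a few minutes of the drug reaching the bath. If they persist, prepare a fresh 10 mM stock in water using the molecular weight on the vial, make sure it has fully dissolved, and dilute it 1:1000. Check that the line delivers about 2 to 3 mL per minute, and store spare aliquots at −20 °C.

If fresh solution also fails on that control, 100 µM picrotoxin will show whether the response can be blocked through your perfusion system. Please then send us the lot number, order details, stock preparation and example traces so that we can investigate the batch, and keep the remaining material in case it needs testing.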